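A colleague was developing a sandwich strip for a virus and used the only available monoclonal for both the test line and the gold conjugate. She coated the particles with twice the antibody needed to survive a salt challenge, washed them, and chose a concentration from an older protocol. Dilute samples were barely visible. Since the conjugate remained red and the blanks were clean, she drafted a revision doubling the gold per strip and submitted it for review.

The revision assumes that more detector means more signal, which is unsafe when one antibody does both jobs. The conjugate reaches the virus first and can cover its epitopes, letting labeled virus pass the line uncaptured. This can happen with stable, washed gold and a target bearing repeated epitopes. Both her heavy coating and the proposed extra gold could contribute.

Before changing the recipe, she should make conjugates at 0.5, 1, 1.5 and 2 times the minimum stabilizing loading and check their spectra for aggregation. Each should be run at optical densities (OD) of 0.5, 1, 2, 4, 6 and 8 in one fixed volume. Because she already uses the highest loading, she should add one above it. Every combination needs duplicate blanks and weak positives in real matrix. She should keep the strongest stable condition with clean blanks, explore further if it sits at a boundary, and confirm sensitivity with replicated dilutions.

Her proposal may yet prove right. Experience is sparse and mixed, with some assays favoring OD 0.5 and others OD 4–6, so she needs to test both directions.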